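What a procedure leaves out is seldom a random sample.

Hospital statistics show this. A country that bills emergency department deaths as outpatient visits drops some of its sickest heart attack patients from inpatient records, and so appears to have lower mortality than one that counts them.

So does the genome program FALCON-Phase, which separates parental chromosome copies. It trims off sequence ends that fail to align, probably where the copies differ structurally, making the copies seem more alike and some genes seem missing.

In both, the reason for exclusion is tied to the thing being measured.

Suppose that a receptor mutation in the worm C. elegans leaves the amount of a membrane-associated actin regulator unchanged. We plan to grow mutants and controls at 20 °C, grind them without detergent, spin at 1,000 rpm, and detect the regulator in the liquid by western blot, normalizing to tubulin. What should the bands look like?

They need not match. Like the billing rule and the trimming, the spin decides what gets counted, and it excludes protein attached to heavy membranes. If more sediments in the mutant, its band will be weaker. If less does, it will be stronger. Only measurement can say which.

Even so slow a spin fractionates a worm homogenate, and can turn redistribution into an apparent twofold loss. Before inferring abundance, blot uncleared lysate boiled in SDS. Also resuspend the pellet to the liquid's volume and load equal volumes of both. Here the totals should match, with any shortfall in the liquid turning up in the pellet.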